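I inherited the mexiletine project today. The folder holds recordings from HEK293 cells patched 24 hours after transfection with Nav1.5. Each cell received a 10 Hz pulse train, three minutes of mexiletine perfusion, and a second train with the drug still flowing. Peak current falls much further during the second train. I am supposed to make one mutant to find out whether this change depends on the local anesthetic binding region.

My choice depends on which action I am explaining. Had the cells gained current after a day in mexiletine, I would start with Y1767A, because that chaperone-like effect survives F1760A. But these cells first met the drug on the rig, and their current fell within minutes. The 24 hours were just expression time. This is acute block, for which F1760 is the main determinant.

I will make F1760A, repeat the trains alongside wild type, and compare fractional block, 1 − I(drug)/I(baseline), at the last pulse. I expect the mutant to be considerably less sensitive.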